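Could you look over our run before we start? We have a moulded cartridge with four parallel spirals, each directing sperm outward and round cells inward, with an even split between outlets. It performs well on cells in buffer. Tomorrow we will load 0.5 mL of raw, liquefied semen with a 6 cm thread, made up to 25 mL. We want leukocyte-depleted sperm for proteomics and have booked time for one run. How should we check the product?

Check large-particle carryover, because semen this thick can send most leukocyte-sized particles outward despite dilution, with sperm yield looking normal. Book four passes, reloading only the outer fraction. Expect the opening one or two to condition the sample, possibly by breaking up gel, before purification begins. Your 25 mL will shrink to about 1.5 mL, so use fewer spirals if dead volume would cost you a pass. Your cartridge needs its own validation: follow fluorescent 10-µm beads through a rehearsal until they focus inward again, and stain the real product for leukocytes.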